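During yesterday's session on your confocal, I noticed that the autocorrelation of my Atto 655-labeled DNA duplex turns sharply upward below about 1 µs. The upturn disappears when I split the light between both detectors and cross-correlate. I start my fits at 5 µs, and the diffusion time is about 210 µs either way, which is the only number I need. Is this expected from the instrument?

Yes, that is detector afterpulsing, and it is normal. An avalanche photodiode occasionally produces a false count shortly after a real one, which appears as a steep rise in the autocorrelation at around a microsecond and below. Two detectors afterpulse independently, so cross-correlation removes it, and you have already done the standard test.

Your 210 µs stands, since getting the same value both ways shows that afterpulsing isn't biasing the fit. Carry on with one detector and fits starting at 5 µs, and use both if you ever need faster dynamics.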